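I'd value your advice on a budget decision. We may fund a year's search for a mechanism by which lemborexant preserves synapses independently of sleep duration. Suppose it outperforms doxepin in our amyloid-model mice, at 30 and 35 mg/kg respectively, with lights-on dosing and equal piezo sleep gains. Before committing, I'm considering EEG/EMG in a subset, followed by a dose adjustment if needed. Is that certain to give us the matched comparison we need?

Your doxepin dose is the detail that matters. At 35 mg/kg in such mice, piezo overstates sleep more than it does under lemborexant. Without EEG/EMG, you could spend a year chasing an advantage that comes from longer sleep.

But no, a match isn't certain. EEG/EMG will expose uneven overestimates, whereas changing doses is only the first thing to try. There may be no tolerable doxepin dose that adds as much real sleep as your lemborexant dose does.

Give the implanted mice 5 days to recover. Run vehicle and each drug for 3 days at lights-on, balancing the order and washing out for 3 days or as long as clearance takes. Collect piezo simultaneously, score sleep stages in 10-second epochs, and compare the methods within each mouse, treatment and phase, watching the dark phase closely.

Put a confidence interval on the EEG sleep difference between drugs. Add animals if it is too wide. If the gap is substantial, adjust and record again, then remeasure synapses at the new doses.

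Fund the search on this premise only if the interval excludes a substantial share of the sleep gain and the synaptic advantage persists. Otherwise, keep duration in the proposal as a candidate cause.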